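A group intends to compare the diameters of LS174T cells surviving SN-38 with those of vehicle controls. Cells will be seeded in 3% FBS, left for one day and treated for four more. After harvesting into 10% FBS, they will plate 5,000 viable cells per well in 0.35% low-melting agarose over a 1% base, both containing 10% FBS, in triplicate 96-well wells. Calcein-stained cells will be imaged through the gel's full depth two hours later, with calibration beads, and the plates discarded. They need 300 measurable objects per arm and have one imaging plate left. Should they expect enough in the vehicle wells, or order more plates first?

Three wells of 5,000 viable cells put 15,000 cells into each arm, so 300 measurable objects requires a yield of only 2%. I need a way for the vehicle wells to lose more than 98% of their cells before another plate becomes necessary.

Five days in 3% FBS could slow growth, and some cells will be lost during harvesting. However, the 5,000 are counted afterwards, as viable cells, so those losses affect how much culture is needed without reducing the number in each well. SN-38 makes that supply a greater concern for the treated arm than for the vehicle, and more imaging plates would not help with it.

LS174T cells are cohesive and produce mucin, so some will probably enter the gel as clumps unsuitable for measuring single-cell diameter. This is the most plausible substantial loss. Yet even if nine cells in ten were excluded, 1,500 would remain, five times the requirement. A suspension dispersed well enough to count is unlikely to be worse than that.

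Once embedded, the cells have little opportunity to disappear. Low-melting agarose can be mixed at a temperature they tolerate, the 1% base keeps them from reaching the plastic and spreading, and both layers contain 10% serum. Poor colony formation in soft agar would matter if they were waiting weeks for growth, but here no cell has to divide. Two hours is also too short for appreciable death from lack of anchorage, or for proliferation to merge neighbours.

At imaging, calcein should reach cells readily through such a dilute gel. Dye efflux could dim some, though hardly enough to hide nearly all of them. Scanning the full depth captures cells whether they settle or stay suspended, and 5,000 cells spread through a well leave ample room between most objects. The beads provide the size calibration, and since the plate is then discarded, later survival is irrelevant.

They should expect comfortably more than 300 measurable objects in the vehicle wells and go ahead with the plate they have.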